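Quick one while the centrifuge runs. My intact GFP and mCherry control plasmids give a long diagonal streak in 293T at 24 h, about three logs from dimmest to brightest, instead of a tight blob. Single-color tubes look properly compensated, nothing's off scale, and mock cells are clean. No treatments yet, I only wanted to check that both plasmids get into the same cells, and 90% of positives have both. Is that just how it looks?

Yes, that's just how it looks. Transiently transfected cells receive very different amounts of DNA, so three logs of brightness is normal for 293T at 24 h. The two plasmids travel in the same complexes, so a cell that gets a lot of one usually gets a lot of the other, which draws the diagonal. With 90% of positives carrying both, your cotransfection is working well and you can go ahead.

A few habits will help when you start treatments:

- Mix the plasmids together before adding transfection reagent, and use one master mix across the wells you'll compare.
- Keep the plasmid ratio, total DNA, cell density and harvest time constant, since each can shift the streak.
- Set gates from your mock and single-color tubes, and keep them fixed across samples. The apparent single positives are usually dim cells in which one color just misses the threshold.
- If you compare intensities, use the median GFP to mCherry ratio within the same mCherry window, because the brightest few cells dominate a mean.

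Save today's plot and settings as your reference, and include this intact pair with each drug treatment, so you can spot effects on expression itself.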